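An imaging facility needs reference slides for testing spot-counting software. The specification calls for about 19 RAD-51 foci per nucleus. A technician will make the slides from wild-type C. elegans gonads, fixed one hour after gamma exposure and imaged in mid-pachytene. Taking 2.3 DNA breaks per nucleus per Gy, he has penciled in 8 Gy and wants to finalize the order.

Question 1: Will his slides meet the specification?

They will probably show only 10 or 11 foci per nucleus, because break yields overpredict induced foci about threefold.

Question 2: What should he calculate instead?

He should use the relation based on counted foci, which applies from about 10 to 30 Gy: dose ≈ (target − 5) / 0.7. This gives 20 Gy. Overshooting to 60 Gy would also alter where foci sit on chromosomes.

Question 3: Can he rely on that estimate?

Laboratories disagree, so he should first count foci at doses from 0 to 45 Gy and interpolate.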